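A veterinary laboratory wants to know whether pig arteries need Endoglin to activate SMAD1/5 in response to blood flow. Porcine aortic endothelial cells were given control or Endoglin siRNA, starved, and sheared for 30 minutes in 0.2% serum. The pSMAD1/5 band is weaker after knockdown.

That band depends on BMP9/10 from serum, so ligand supplied = serum fraction × undiluted concentration. Assuming 0.5–15 ng/mL BMP9, 0.2% gives 1–30 pg/mL, below the receptor ALK1's half-maximal point near 50 pg/mL. Such scarcity can make ligand-capturing Endoglin look essential. To represent an artery, therefore, compare unstarved knockdown and control cells in 20% serum, after both 30 minutes and 24 hours of shear. Expect no early deficit and a later excess with knockdown, although this expectation comes from human cultures and needs checking in pig cells. Claim a requirement only if the deficit persists.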